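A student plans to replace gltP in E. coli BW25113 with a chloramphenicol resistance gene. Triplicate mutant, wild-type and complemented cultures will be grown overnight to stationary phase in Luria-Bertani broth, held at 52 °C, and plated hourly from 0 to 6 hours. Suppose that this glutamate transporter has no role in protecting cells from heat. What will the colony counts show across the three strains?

Let's ask what a heat-kill plate assay needs: dispersed cells in comparable physiological states, with survivors able to form colonies. BW25113 is an ordinary K-12 strain that suits this well. Could losing GltP change the state in which cells enter the heat? It would need to alter growth or entry into stationary phase appreciably, but LB supplies peptides and amino acids, and E. coli has other glutamate transporters. We expect all three overnight cultures to acquire similar stationary-phase heat tolerance.

Next we consider the marker and any complementing plasmid. Their burden is usually small beside killing measured in logs. Antibiotics in the recovery plates could matter more, because heat-injured cells may fail under selection despite carrying resistance. Nothing in the plan requires that, so we wash out any antibiotic and plate every strain on plain LB.

We therefore expect similar starting counts, roughly a few billion per mL, followed by essentially overlapping survival curves. There may be an initial shoulder, then a fall of several logs over the six hours, with late samples possibly reaching the detection limit. The exact slope depends strongly on the actual temperature, but the mutant should show no consistent deficit, and complementation should give no advantage.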